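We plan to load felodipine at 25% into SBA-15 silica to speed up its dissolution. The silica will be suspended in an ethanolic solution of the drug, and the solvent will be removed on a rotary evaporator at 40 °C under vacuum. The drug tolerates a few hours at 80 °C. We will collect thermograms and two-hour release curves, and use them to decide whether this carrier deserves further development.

Solvent removal will be compared before the carrier is judged. A drug loaded into mesoporous silica can release more slowly after cool vacuum evaporation than after atmospheric boiling, so the planned batch alone could undersell SBA-15. Whether felodipine behaves this way is unknown.

One suspension will be divided in two. Half will be evaporated at 40 °C under vacuum, and half boiled off with the evaporator vented to the atmosphere. Once no liquid is visible, both will receive identical vacuum drying.

The primary outcome will be percent released from 5 to 120 minutes, measured in triplicate under non-sink conditions. Thermograms will be secondary, since nearly amorphous powder can still release slowly. We will average the squared differences between the mean curves to obtain D, then calculate f2 = 50 log10[100/√(1 + D)].

If the boiled half is faster and f2 is below 50, we will adopt boiling and retest release and crystallinity after storage. Otherwise, we will keep cool evaporation and vary solvent or loading before deciding on the carrier.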